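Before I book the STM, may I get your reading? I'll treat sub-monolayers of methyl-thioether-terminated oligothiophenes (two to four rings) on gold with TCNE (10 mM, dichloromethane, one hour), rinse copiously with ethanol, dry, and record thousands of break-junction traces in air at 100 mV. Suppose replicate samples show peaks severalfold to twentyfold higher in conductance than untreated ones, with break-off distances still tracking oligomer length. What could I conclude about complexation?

Let's ask what else could give us a higher peak. TCNE adsorbs on gold and has nitrile groups, so leftover molecules might bridge the gap themselves. But TCNE spans only about half a nanometre, while our oligomers span roughly one to two. Its junctions would break early, at the same distance and conductance whichever oligomer we used. Our break-off distances track oligomer length, so the thioether-anchored oligothiophenes are still the bridges.

Could the solvent treatment or adsorbed TCNE simply alter the contacts? We might get modest shifts that way, but reproducible increases of up to twentyfold with the same anchors and length dependence are a lot to ask, particularly after rinsing and drying. A dichloromethane-only sample would be a cheap check on the solvent. Meanwhile, we have an electron-rich backbone and a strong acceptor, whose complex can introduce a transport resonance near the gold Fermi level and raise conductance at 100 mV.

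So we can reasonably conclude that TCNE forms charge-transfer complexes with the oligothiophenes, that enough survive rinsing to be measured, and that complexation raises junction conductance severalfold to twentyfold. The traces alone won't give us the stoichiometry, binding strength or amount of charge transferred, but the experiment is worth booking as planned.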